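A large change in one component looks small once it is combined with components that do not share it.

Microbiologists measure bacterial films by staining a well and dissolving all the dye. This adds the film on the bottom to the ring at the surface. Oxygen-free respiration can mainly thicken the bottom film, so a heavy ring can conceal the response.

Similarly, the Canadian FRAX calculator records previous fractures as yes or no. People with several old fractures share a category with people who had one, and their extra risk is understated. In both cases, one number covers unlike things.

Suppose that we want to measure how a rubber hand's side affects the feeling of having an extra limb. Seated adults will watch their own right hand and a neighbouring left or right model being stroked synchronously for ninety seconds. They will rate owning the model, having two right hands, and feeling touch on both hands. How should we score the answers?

Here too, different quantities could end up in one figure. Ownership corresponds to the bottom film, or the high-risk patients, and double touch to the remainder. An average would understate the effect of side, perhaps suggesting that there is none. FRAX can be corrected with multipliers, but we have no such correction and must separate the parts.

Which part responds is known only from observation. A wrong-sided model lowers ownership, while double touch can stay about as strong, although evidence for that stability is limited. Make ownership alone the primary outcome, and compare models with a paired t-test. Include a side-neutral statement, such as "both hands felt like mine", since people may reject "two right hands" on wording alone. Report touch separately.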